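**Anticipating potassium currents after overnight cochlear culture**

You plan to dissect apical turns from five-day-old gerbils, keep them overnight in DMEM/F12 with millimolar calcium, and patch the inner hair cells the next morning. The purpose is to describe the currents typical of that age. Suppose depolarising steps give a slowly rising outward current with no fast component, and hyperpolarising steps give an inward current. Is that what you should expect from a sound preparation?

Keep your usual medium, and expect exactly this pattern. Gerbils of this age have not begun to hear, and pre-hearing inner hair cells normally lack the fast BK current and express the inward rectifier I_K1.

A similar profile means something different in explants from young post-hearing gerbils. Those cells start with BK and lose it by about day 5 in millimolar calcium, which suppresses the resting transducer current that helps maintain it. On thinner evidence, they can also regain I_K1. Buffering calcium to about 40 µM retains their BK longer. Your cells come from five-day-old animals, so they have no mature profile to lose.

Proceed as follows.

1. Keep the explants overnight at 37 °C in your ordinary medium. Note both the age at dissection and the time in culture.
2. Record basolateral currents in the standard bath containing 1.3 mM calcium. Apply your normal criteria for seal quality, leak and series resistance.
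3. Step to about −25 mV and read the current at 0.7 or 1.0 ms. Expect little current this early, because BK has not yet appeared.
4. Follow the rest of the step to measure the slow outward current. A gradual rise is normal at this age.
5. Apply hyperpolarising steps from −64 mV and measure the inward current after accounting for leak. Expect I_K1 to be present.
6. Include acutely dissected cells of matching age as the routine control for overnight culture. Cells from hearing animals would differ simply because they are further along in development.

There is no BK current here for a calcium buffer to preserve, so the missing fast component gives you no reason to change solutions or discard cells. Accept the recordings that meet your usual quality criteria, and report the profile as normal for pre-hearing inner hair cells.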